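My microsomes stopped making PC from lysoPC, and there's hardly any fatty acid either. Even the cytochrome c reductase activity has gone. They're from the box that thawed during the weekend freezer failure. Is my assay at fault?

Your assay is probably fine, and the thaw has almost certainly ruined the microsomes. Cytochrome c reductase is measured independently, so losing it along with both acylation and hydrolysis points to general damage to the prep.

Make a fresh batch, or use an aliquot from another freezer, and check its reductase before running your usual lysoPC assay. If the reductase is good but there's still no PC, replace any reagents that also thawed, starting with acyl-CoA if you use it.

Write off the thawed box for activity measurements, since even tubes with some activity left won't give comparable rates. Snap-freeze the new prep in single-use aliquots and split them between two freezers at minus 80 °C.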